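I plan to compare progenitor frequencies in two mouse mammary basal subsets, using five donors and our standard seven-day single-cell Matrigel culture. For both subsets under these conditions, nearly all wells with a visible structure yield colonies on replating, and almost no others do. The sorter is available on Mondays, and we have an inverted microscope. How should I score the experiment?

The thing to ask of a visual score is whether it demands more growth than some real positives achieve. If so, the population with smaller clones loses more of its count. Mammary luminal progenitors are undercounted about twofold in this way, enough to create a false difference from basal cells.

That error requires productive wells that look empty. You say that these are almost absent in both subsets, under the very conditions you will use, and that visible structures reliably contain colony-forming cells. Those are the two requirements for trusting inspection.

Go ahead with the microscope. On day 7, score each well for a visible structure, using the same criterion as in your standard culture. Divide positive wells by wells assayed, and compare the subsets within each donor. There is no need to add a secondary colony assay.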